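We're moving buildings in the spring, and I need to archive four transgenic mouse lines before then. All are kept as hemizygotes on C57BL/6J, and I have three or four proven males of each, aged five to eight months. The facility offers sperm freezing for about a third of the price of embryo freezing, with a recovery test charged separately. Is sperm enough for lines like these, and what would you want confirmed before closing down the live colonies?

Yes, sperm is enough, since IVF with C57BL/6J eggs restores the same background with about half the pups carriers. Embryos mainly pay off for homozygous or multi-allele lines.

Regenotype the males and freeze from two per line, aiming for 15 to 20 straws split between two tanks. Keep the others as backups, since collection is usually terminal. Thawed B6J sperm fertilises poorly, so check that the facility uses methyl-beta-cyclodextrin and reduced glutathione for IVF.

Pay for recovery testing on every line, ideally to live, genotyped carriers, because motility alone doesn't prove fertility. Also confirm that each line still expresses its transgene, and archive carrier tissue with the genotyping protocol. Start three to four months before the move, and keep breeding until the results are in.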